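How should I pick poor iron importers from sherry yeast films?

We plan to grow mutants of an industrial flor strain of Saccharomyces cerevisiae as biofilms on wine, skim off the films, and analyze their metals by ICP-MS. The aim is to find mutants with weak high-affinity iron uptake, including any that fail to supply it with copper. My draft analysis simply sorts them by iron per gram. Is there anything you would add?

Add copper, and find out whether molybdenum is useful in your films before running the collection.

Iron alone can be a weak signal. In industrial-strain biofilms, losing the copper importer Ctr1 costs cells about half their copper but only around a fifth of their iron. In laboratory strains harvested after the diauxic shift from nutrient-sufficient synthetic medium, uptake mutants can show no significant fall in either, while Mo rises, sometimes twofold. Nobody has established why the settings differ or whether Mo responds in biofilms.

1. Make fet3Δ, ftr1Δ and ctr1Δ controls in your flor background, removing every copy. Include the iron-limited parent, and use the respiring, nutrient-sufficient parent as your baseline.
2. Grow four films of each and skim them at the age you intend to screen. Add molybdate equally to all cultures if cellular Mo would otherwise be too low to quantify.
3. Disperse the films and rinse four times with 1 μM EDTA near pH 8, followed by four rinses with deionized water. Digest them, measure all three metals, and adjust for biomass and plate.
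4. Look for higher Mo in the deletions and the iron-limited parent. A rise justifies using the marker, even if Fe or Cu falls too. It doesn't tell you the mechanism.
5. Process the collection identically. Test each usable marker against the collection median, holding the false discovery rate at 0.05.
6. Check hits for sensitivity to an iron chelator, iron-regulon activation and recovery with added iron or copper. Also grow them on glycerol with and without each supplement. Read these as a set, since damaged mitochondria can activate the regulon and poor importers can struggle to respire.

Let step 4 set your rule. Without a Mo response, select on low Fe or low Cu. With one, also take every high-Mo mutant forward, wherever it sits in your iron ranking.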